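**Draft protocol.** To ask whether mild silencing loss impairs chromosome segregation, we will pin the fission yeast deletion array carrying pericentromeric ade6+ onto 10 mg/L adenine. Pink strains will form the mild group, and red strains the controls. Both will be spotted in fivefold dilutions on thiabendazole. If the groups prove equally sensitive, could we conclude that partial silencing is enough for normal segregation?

**Comments.** Group membership here rests on a slight change in a stand-in measurement. Whenever unrelated influences can move the stand-in, the test group is diluted with ordinary cases, and any real difference shrinks towards zero.

Many deletions probably turn colonies pink through pigmentation alone. Your mild group could then consist largely of strains with normal heterochromatin, so equal drug sensitivity would not justify that conclusion.

Define the group by growth without adenine. Although colour does about as well for severe defects, intermediate growth is some four times richer in known silencing genes than intermediate colour. That is a rough guide to accuracy, so confirmation is still needed.

1. Pin quadruplicates on adenine-free PMG, including wild type, clr4Δ and sir2Δ.
2. Incubate at 32°C for about five days, until sir2Δ outgrows wild type.
3. Classify growth as strong, intermediate, slight or wild type.
4. Shortlist both top classes, neither requiring pinkness nor adding strains for it.
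5. Confirm at least twofold raised native centromeric transcripts, and use the confirmed intermediate growers as the mild group.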